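A reagent used to remove one contribution may change another, and the comparison charges both to its intended target.

Catalase is added to honey to learn how much antibacterial activity comes from peroxide. It also weakens the action of methylglyoxal, another antibacterial ingredient, for reasons still unknown, so subtraction can exaggerate peroxide's share.

Clodronate liposomes are injected into a mouse's abdomen to kill the macrophages there. They also drain into the blood and kill liver macrophages, so the abdominal cells may get credit for work done by either population.

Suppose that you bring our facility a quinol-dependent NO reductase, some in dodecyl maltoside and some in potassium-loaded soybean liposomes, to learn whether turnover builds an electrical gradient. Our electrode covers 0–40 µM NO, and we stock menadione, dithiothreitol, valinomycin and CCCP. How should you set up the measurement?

You will look for acceleration when ionophores remove the gradient, and their unintended target could be the enzyme. Unlike the cases above, this shrinks the apparent effect: valinomycin directly slows at least one such reductase by about 30%, enough to make modest electrogenic stimulation vanish.

We advise testing solvent, each ionophore and their combination on your detergent stock, where gradients cannot form, at working doses with your donor. Then treat fresh liposomes with only a protonophore that passes, trying 10 µM CCCP first. Record coupled and uncoupled traces separately. Divide the uncoupled slope by the coupled slope at one NO concentration near 5–10 µM, since high NO can selectively depress the uncoupled rate.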